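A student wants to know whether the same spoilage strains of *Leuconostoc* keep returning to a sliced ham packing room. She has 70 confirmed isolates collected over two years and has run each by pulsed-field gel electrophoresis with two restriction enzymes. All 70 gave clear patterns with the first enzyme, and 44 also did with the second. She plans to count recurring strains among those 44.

**1. What could her count miss?**

It could miss entire residents. Digestion failure can be shared by a whole clone, so requiring two patterns may erase even the commonest strain.

**2. How should she handle the other 26?**

She should cluster all 70 on the first enzyme and repeat failures once from fresh plugs. If only the second enzyme fails again, while cutting a control, "non-typeable" becomes part of that pulsotype.

**3. Must the failures be clonal?**

No. This happens with ApaI in *Listeria innocua*, but for *Leuconostoc* she should check that failures follow types across runs.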